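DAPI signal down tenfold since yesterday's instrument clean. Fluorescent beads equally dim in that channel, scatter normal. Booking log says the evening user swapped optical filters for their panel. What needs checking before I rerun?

Check the emission filter in front of the DAPI detector first. Most likely the evening user's filter is still there, or yours went back in the wrong slot. Equally dim beads clear your staining, and normal scatter makes a blockage from the clean unlikely.

Read the labels on the filters themselves and compare them with the standard layout, because the software may not detect a swap. DAPI usually uses a bandpass around 450/50. Check the dichroic mirrors along that light path too, making sure each is in the right position, correctly oriented and fully seated. Handle them by their holders, and ask the evening user what they moved.

Next, confirm that your usual software configuration and detector gain are loaded, and that the UV or violet laser is on, warmed up and at its normal power. Run the same bead lot at yesterday's settings. If the median is back within your QC range, or roughly 10% of its previous value, with the usual CV, check one stained control and go ahead.

If the beads stay dim, look at another channel on the same laser, if you have one. A normal signal there points back to the DAPI filters or detector. If all that laser's channels are dim, suspect laser delay, output or alignment, since scatter often comes from a separate blue laser. Air or altered sheath pressure after cleaning can shift the timing, so check the tank seal, bleed the sheath filter, prime and repeat the QC routine that sets the delay. If that fails, take the before and after bead files to the facility manager.

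Don't turn up the gain to compensate, as it won't recover the lost resolution. Keep your samples cold and dark until the beads pass, and tape a photo of the correct filter layout to the instrument for the next swap.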